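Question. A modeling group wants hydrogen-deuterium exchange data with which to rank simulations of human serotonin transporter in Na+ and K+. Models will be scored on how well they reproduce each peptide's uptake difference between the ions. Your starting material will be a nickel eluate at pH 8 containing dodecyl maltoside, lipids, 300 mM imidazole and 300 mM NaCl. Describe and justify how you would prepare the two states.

Model answer. The measurement is a subtraction between two states made from a stock that contains more than protein. It is tempting to suppose that whatever enters both samples equally disappears from the result. However, the subtraction acts on responses, and equal doses need not produce equal responses. A solute that perturbs only one state leaves its whole effect in the difference.

Here, simple tenfold dilution would leave 30 mM imidazole in each equilibration mixture. It happens that imidazole increases this transporter's uptake in K+ but has no substantial effect in Na+. Affected regions include transmembrane helix 10 and helix 12 with the C-terminal helix. The K+ minus Na+ difference would be too positive there, so the ranking could reward models that are too flexible in potassium and reject accurate ones.

Matching the carryover is therefore insufficient. Since neither a mechanism nor a safe concentration is known, the imidazole should be removed. I would divide the eluate and exchange each half into its target buffer by dialysis or size exclusion, which also clears sodium from the K+ sample. Detergent and lipids would stay constant, and I would confirm that the exchanged protein still binds ligand. After labeling replicates at several times, I would give the modelers only the differences measured without imidazole, together with their errors.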